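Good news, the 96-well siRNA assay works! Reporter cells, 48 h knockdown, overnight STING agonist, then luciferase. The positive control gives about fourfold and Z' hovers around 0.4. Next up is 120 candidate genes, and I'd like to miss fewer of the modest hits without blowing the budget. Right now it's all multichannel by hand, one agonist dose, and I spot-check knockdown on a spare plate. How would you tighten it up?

I'd put the effort into a submaximal agonist dose and independent repeats. A Z' of 0.4 is workable for siRNA, but modest hits will get lost in a single pass.

1. Run an eight-point agonist titration with negative and positive control siRNAs. Choose around the EC50 to catch changes in both directions, or EC70 if you mainly want reduced signalling. Saturation hides partial effects. Aliquot one agonist lot for the whole screen.
2. Reduce handling noise with reverse transfection from master mixes, starting at 10 to 20 nM siRNA. Keep cells mixed while dispensing, and rest plates for 20 minutes at room temperature before incubation. Borrow an electronic multichannel if you can.
3. Use one siRNA pool per gene in three independent runs. Fill the outer wells with medium and use the inner 60 for 48 genes, eight non-targeting controls and four positives. That makes three plates per run and nine overall. Scatter the controls and change positions between runs.
4. Make two of those positives a weak control, such as diluted STING siRNA giving a 30 to 40% reduction. Recovering it tells you more about sensitivity than Z' does.
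5. Measure viability in the same wells with a compatible assay, such as CellTiter-Fluor before lysis, so cell loss doesn't masquerade as a hit.
6. Log-transform the data and normalise to each plate's non-targeting wells. Avoid the plate median, since selected candidates may include many real hits. Rank by effect size and consistency, and carry forward a generous 20 or so.
7. Retest those with three or four individual siRNAs at two or three agonist doses, plus unstimulated wells. Require two siRNAs to agree, move your knockdown qPCR to this stage, and confirm with endogenous IFIT1 or CXCL10.

Before writing off a strong candidate that scores negative, check its knockdown in agonist-treated wells at harvest. Stimulation can sometimes restore a silenced transcript, though it may not with your siRNAs and agonist. If it does, retest that gene by CRISPR knockout or with an inhibitor.

Before ordering, check expression data from resting and stimulated cells and drop genes absent in both. Put any savings into a fourth run, or a second dose if you want both enhancers and suppressors.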